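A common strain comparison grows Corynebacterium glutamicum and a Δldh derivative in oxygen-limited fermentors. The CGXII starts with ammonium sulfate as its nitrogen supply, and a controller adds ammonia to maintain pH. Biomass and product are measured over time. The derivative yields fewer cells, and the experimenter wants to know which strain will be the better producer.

Ammonia neutralises excreted acid, so dosed nitrogen in g/L is approximately 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. Removing lactate therefore changes nitrogen delivery as well as redox balance, and growth alone cannot separate them. Urea supplies nitrogen and CO2 independently of dosing and can restore growth. Evidence is limited and the mechanism uncertain, so test both strains with and without 5 g/L. Since titre equals biomass times product per biomass, and biomass may be recoverable, shortlist on the second factor while checking titre. Then decide in fed-batch using the restorative medium for both.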